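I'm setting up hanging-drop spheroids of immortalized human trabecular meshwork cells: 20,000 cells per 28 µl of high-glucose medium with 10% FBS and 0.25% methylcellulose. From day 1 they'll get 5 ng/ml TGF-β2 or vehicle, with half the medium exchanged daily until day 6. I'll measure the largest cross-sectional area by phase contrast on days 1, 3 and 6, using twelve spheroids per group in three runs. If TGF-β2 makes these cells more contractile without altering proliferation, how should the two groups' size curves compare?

I start with what sets the size of these spheroids. Twenty thousand cells first gather into a loose aggregate, which then tightens as adhesions mature and actomyosin tension squeezes out the spaces between cells. Proliferation is usually limited in such dense aggregates, so I expect even the vehicle group to shrink. With equal cell numbers, greater contractility should make compaction faster and more complete.

Could TGF-β2 offset that by stimulating matrix deposition or cell enlargement? It does promote fibronectin and collagen production in these cells. But to cancel even a 10% reduction in area, the extra material would have to restore roughly 15% of the spheroid's volume. That is a lot for five days of matrix synthesis, and fibronectin also gives the cells something to pull on, so I doubt it would reverse the result.

I also wonder whether the controls will compact so fully that no difference remains, since serum itself stimulates contraction. That would require them to reach their packing limit within a couple of days and stay insensitive to extra tension. However, 5 ng/ml of active TGF-β2, replenished daily, is a strong stimulus over the largely latent TGF-β in serum, and large aggregates generally keep remodelling for days. A packing limit is more likely to cap the gap than erase it.

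I therefore expect the curves to start together on day 1, before treatment has acted, and both to decline, most steeply between days 1 and 3. The TGF-β2 curve should lie below the vehicle curve by day 3 and remain below it on day 6, as both flatten. The size of the gap cannot be derived from these details, but the treated spheroids should be smaller and denser.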